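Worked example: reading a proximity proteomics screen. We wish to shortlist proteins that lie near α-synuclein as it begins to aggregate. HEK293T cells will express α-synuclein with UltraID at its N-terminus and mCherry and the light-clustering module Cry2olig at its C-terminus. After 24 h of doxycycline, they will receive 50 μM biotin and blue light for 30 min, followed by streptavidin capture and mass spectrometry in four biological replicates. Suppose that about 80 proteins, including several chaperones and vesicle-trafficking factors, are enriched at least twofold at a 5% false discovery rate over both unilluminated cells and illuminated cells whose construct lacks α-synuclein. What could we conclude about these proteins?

The signal begins when UltraID activates biotin and labels accessible lysines within roughly 10 nm. Some labelling can occur during the 24 h induction, using biotin from the medium. That background is shared with unilluminated cells, however, so it should shrink the ratios rather than create hits. Proteins responding to blue light, or recruited to any Cry2olig cluster, are largely accounted for by the illuminated construct lacking α-synuclein. Passing both comparisons therefore points to a dependence on both light and α-synuclein.

The labelled proteins must next survive extraction. Any trapped in insoluble clusters could be discarded with the pellet, while incompletely dissolved clusters could carry unlabelled passengers onto the beads. Assemblies only 30 min old are unlikely to resist the strong detergents and washes normally used for streptavidin capture. Moreover, loss to the pellet would mainly shorten the list, and passengers would mostly be cluster components anyway. Neither is likely to overturn the shortlist.

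Finally, peptide intensity reports labelling accumulated over the whole half hour, including the brief period before clusters form. The main interpretive risk is that these assemblies are driven by Cry2olig and carry bulky tags, so their neighbours may differ from those of spontaneous aggregates. This would matter greatly for a claim about fibrils or Lewy bodies, but much less for selecting candidates from an early assembly model.

The roughly 80 proteins can therefore be shortlisted as candidate neighbours of α-synuclein during early, light-induced assembly in HEK293T cells. The chaperones and trafficking factors are plausible members, given α-synuclein's disorder and membrane binding. Enrichment does not establish direct binding or a role in causing aggregation, and absence from the list does not exclude proximity. Priority hits can be followed up by co-localization and by testing in neurons with seeded, untagged α-synuclein.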